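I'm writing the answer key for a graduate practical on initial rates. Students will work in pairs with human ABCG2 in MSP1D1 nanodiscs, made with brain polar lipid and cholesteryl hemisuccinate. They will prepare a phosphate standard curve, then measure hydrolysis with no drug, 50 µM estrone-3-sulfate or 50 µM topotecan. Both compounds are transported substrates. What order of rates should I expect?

Your students will be comparing an enzyme at work with the same enzyme freewheeling. Knowing that something is a substrate doesn't tell you which is quicker. The measured rate moves towards that of the loaded cycle, and this may be downward in an environment that favours freewheeling.

Nanodiscs are such an environment for ABCG2. A key predicting two increases would mark correct topotecan results wrong, and so would one predicting no change because the enzyme is already at its limit.

Expect estrone-3-sulfate highest, no drug in the middle and topotecan lowest. That order is an experimental fact about these discs, for in liposomes both compounds stimulate. The rise with estrone-3-sulfate shows that the basal rate can be beaten, while the bulkier topotecan probably slows the closure needed for hydrolysis.

The evidence is limited, so rehearse with the class batch and an independent reconstitution before putting numbers in the key. Use 37 °C, 2 mM ATP and 10 mM MgCl₂, add a known inhibitor tube, and give one pair proteoliposomes so that the class can see topotecan change direction.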